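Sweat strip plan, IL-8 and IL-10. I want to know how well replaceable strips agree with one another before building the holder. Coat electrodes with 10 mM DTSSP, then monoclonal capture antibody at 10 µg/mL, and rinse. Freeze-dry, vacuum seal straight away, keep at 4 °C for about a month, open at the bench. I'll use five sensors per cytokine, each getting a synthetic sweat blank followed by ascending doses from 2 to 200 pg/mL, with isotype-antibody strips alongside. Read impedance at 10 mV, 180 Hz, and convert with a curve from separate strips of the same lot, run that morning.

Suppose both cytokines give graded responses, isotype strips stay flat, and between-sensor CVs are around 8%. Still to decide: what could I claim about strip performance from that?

Let's start with what the strips go through. We freeze-dry an antibody layer with no protective sugar mentioned, then store it for a month, so some binding activity could be lost. Our calibration strips come from the same lot and, assuming they were stored alongside, share that loss. To spoil this experiment, the damage would have to abolish the response or vary widely between strips. Graded responses with 8% CVs argue against both. We just can't say how much activity survived relative to fresh strips.

Next, we always dose upwards, so concentration rises with time in liquid. A rehydrating film, or protein sticking to an unblocked surface, could imitate a dose response. But that drift would need to be comparable to the whole signal, and our isotype strips have the same linker, drying and dosing sequence and stay flat. That makes antibody-dependent binding much the likeliest explanation.

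Then we should be clear about what the 8% describes. If response follows log concentration, a small spread in raw impedance can become a much larger spread in pg/mL. Since we are converting through a curve from separate strips, we take the CV on those converted values at each dose. An error in the shared curve mainly shifts the five readings together, so it bears more on accuracy than on agreement.

So we can claim that strips from one lot, freeze-dried and stored sealed at 4 °C for about a month, give graded, antibody-dependent responses to IL-8 and IL-10 over 2 to 200 pg/mL in synthetic sweat. They agree to about 8% CV, with five sensors per cytokine and same-day, same-lot calibration. That answers our question well enough to build the holder. Agreement between lots, calibration that holds across days and performance in real sweat remain separate tests.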